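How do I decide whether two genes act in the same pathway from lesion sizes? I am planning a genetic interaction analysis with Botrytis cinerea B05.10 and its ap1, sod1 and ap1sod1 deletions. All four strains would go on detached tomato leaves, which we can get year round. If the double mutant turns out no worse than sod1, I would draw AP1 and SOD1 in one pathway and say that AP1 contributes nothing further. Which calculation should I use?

Change the infection design before calculating anything. On detached tomato these mutants lose little or no virulence, so the double could resemble sod1 simply because neither shows much of a defect. Your pathway would rest on differences that the assay largely hides.

The host changes the answer for these very strains. Loss of SOD1 has a stronger effect on attached bean, Nicotiana benthamiana and Arabidopsis. The ap1 single mutant is attenuated on bean and N. benthamiana, slightly on tomato, and not on Arabidopsis. Yet Arabidopsis is the only one of the four where ap1sod1 is weaker than sod1. Even moving everything to bean would miss that.

Put all four strains on all four hosts simultaneously, keeping the three added hosts intact. Do three runs with five plants per host and at least three inoculations per plant and strain.

Use ungerminated conidia at 100,000/mL. Bean and tomato get 20 µL drops in Gamborg's B5 with 25 mM glucose. Arabidopsis gets B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, lay water-agar plugs carrying the spores over 10 µL of the bean medium.

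Score at 60 hours, noting failed infections separately, and fit log lesion size with a strain × host interaction and terms for run and plant. From the fitted means, calculate two contrasts for each host:

Extra defect = double − sod1.

Genetic interaction = double − sod1 − ap1 + parent.

The first tells you whether losing AP1 costs anything once SOD1 is gone, with a negative value meaning smaller lesions. The second tells you whether the double departs from the product of the two single effects. Give confidence intervals for both, and bear in mind that lesion sizes alone cannot demonstrate direct regulation.

Build your diagram from the host-by-host contrasts, and leave out the claim that AP1 adds nothing if Arabidopsis shows the extra defect.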